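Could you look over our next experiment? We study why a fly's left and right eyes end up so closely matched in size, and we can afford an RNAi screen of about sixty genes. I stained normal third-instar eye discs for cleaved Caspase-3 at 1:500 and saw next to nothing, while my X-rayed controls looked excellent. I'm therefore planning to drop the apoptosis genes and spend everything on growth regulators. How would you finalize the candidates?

Keep the apoptosis genes for now. Your X-rayed discs demonstrate detection of induced death, and Caspase-3 can pass that test while missing the ordinary progenitor death that may help even out eye size. I would do this before ordering stocks.

1. Stain your screen's control genotype for cleaved Dcp-1 (Cell Signaling, Asp216), starting at 1:200. Run Caspase-3 on separate siblings, as both are rabbit antibodies.
2. Find the furrow with phalloidin and take confocal stacks, looking just ahead of it for a labeled band. You may not get one. Reports conflict and nobody knows why, so your own controls matter.
3. Make maximum projections and score the fraction of pixels that are Dcp-1-positive within the anterior eye field only. Don't change the threshold or acquisition settings between discs.
4. If there is signal, knock down *reaper*, *hid* and *grim* together using *optix*-GAL4. Look for that fraction to approach zero, then measure left-right differences in adults.

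Greater asymmetry would make death genes a priority. If neither antibody shows much, keep a few anyway, because undetected death is still possible.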